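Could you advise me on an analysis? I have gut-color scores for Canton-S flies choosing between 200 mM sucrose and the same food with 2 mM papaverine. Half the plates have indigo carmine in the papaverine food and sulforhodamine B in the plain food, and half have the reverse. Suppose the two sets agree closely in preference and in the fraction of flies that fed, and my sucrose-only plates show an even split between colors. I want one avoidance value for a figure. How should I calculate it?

Pool the two arrangements as you normally would.

There is a circumstance in which that would mislead. Papaverine food appears to make indigo carmine less visible over time in this assay. If the blue becomes undetectable, flies that ate only blue papaverine food look empty, and mixed feeders look as though they ate only plain sucrose. That is why red papaverine food is a sensible default for a new experiment.

However, substantial hidden feeding would make your blue-papaverine plates show stronger avoidance, fewer feeders, or both. Your arrangements agree on both measures, and your sucrose-only plates show no dye preference that could be masking a difference.

For each plate, translate the colors into plain-only, papaverine-only and mixed feeders. Subtract the papaverine-only count from the plain-only count, then divide by all flies that fed, including the mixed ones. Positive values indicate avoidance. Treat plates as replicates, give the two arrangements equal weight, and put the combined mean and its confidence interval in your figure.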